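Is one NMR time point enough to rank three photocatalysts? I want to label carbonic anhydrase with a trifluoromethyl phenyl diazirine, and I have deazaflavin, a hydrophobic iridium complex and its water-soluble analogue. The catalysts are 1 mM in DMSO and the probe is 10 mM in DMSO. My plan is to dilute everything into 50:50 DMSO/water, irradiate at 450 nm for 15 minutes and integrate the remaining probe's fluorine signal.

You need earlier points, but fix the medium first. Photoexcited deazaflavin reacts with DMSO to give dimethyl sulfone, shortening its own working life. In half DMSO it will look less capable than it would be beside your enzyme.

Compare it with the water-soluble iridium in phosphate-buffered saline, pH 7.4, using 980 µL of buffer, 10 µL of probe stock and 10 µL of catalyst stock per vial. Add no DMSO beyond that 2%, as nobody has established how much more is acceptable. Run the hydrophobic complex in your 50:50 mixture.

Seal the vials, bubble argon through for 10 minutes and irradiate for 1, 2, 5 or 15 minutes, reserving dark controls. Spike with 4-(trifluoromethyl)benzoic acid to 100 µM. Percentage conversion is 100 × (1 − R/R₀), with R and R₀ the probe-to-standard integral ratios in lit and dark samples.

If conversion levels off early, check whether the catalyst's absorbance has faded. Let the buffer data lead your choice, then verify it by labelling carbonic anhydrase in air.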